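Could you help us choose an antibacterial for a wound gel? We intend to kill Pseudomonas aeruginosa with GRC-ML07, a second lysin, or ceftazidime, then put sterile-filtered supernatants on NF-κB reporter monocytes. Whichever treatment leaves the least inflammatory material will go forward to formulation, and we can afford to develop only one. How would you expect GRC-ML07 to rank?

Filtering before cell culture is routine, but here it could pick your winner for you. Expect GRC-ML07 to look misleadingly quiet: supernatant from P. aeruginosa killed with it activates NF-κB, and 0.22 µm filtration drops that response to baseline. A wound would be exposed to the unfiltered material. Your other two treatments may or may not lose signal, so each needs its own check.

1. Divide every supernatant into a main unfiltered sample and a matched filtrate.
2. Culture 100 µL of each on Mueller–Hinton agar overnight at 37 °C. If colonies appear, improve the killing and prepare that sample again.
3. Incubate 20 µL of each with 50,000 monocytes in 180 µL for 20 hours, alongside buffer and each agent alone.
4. Confirm that the monocytes are viable, then compare each pair. A weaker filtrate means that filtering understates that treatment's activity.

Rank the candidates on their colony-free, unfiltered supernatants, and use that ranking to decide which goes into the gel.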